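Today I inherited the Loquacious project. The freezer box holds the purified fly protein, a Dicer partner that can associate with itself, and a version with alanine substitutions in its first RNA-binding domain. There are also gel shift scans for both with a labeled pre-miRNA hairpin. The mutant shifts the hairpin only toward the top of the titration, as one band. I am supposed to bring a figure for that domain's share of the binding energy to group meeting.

Ordinarily I would take RT ln[Kd(mutant)/Kd(wild type)], but that assumes equal numbers of proteins in both complexes, which one band cannot establish. A self-associating protein with a disabled domain may bind worse and still build a larger complex, probably a multimer.

So I will check whether the mutant band runs above wild type in adjacent lanes, then put both complexes through gel filtration below, near and above their binding midpoints. Mass that climbs with concentration would point to multimers. Unless the stoichiometries agree, I will present only apparent Kd values and sizes.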